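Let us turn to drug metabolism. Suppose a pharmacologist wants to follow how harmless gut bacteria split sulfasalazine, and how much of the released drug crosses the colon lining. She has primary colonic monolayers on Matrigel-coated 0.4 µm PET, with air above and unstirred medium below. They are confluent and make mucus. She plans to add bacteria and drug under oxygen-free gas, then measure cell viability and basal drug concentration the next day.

What will her drug actually be crossing tomorrow? Quite possibly it will be bare membrane. Health in air does not predict survival on this support once oxygen is removed and bacteria arrive. Most of the sheet can die or lift off, and leakage will pass for absorption. Her viability stain may even reassure her, because it counts only cells that stayed.

You might suggest bigger pores, but on 8 µm pores alone the cells never close the sheet. She needs those pores covered by a thin collagen film. She activates 8 µm PET with plasma, aminosilane and glutaraldehyde so that collagen will hold. She gels 200 µL of neutralized collagen I, at 1 mg/mL, over a 12 mm circle and dries it at 40 °C for at least five hours. After rinsing, mounting and disinfection, she coats it with 1% Matrigel and seeds.

Experience with this support is narrow, so she should rehearse the full exposure on both supports and image them edge to edge. She also needs cell-free blanks, since the support itself can slow diffusion.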